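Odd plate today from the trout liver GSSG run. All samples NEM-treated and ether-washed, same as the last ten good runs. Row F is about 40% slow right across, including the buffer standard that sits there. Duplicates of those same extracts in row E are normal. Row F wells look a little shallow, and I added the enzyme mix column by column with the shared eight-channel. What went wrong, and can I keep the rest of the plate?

The channel serving row F almost certainly delivered too little enzyme mix, and yes, you can keep the other rows if their standards and controls pass. When you dispense column by column, one channel fills an entire row, so a loose tip or leaking seal gives both shallow wells and uniformly slow rates. The slow buffer standard and normal row E duplicates clear your extracts and the NEM wash.

A badly seated tip is likeliest if you used one set throughout. If you changed tips between columns, suspect a worn O-ring, damaged cone or partial blockage. To tell them apart, fit fresh tips firmly, draw up water and hold the pipette upright for 20 seconds, watching for a low level or a drip. Then weigh five dispenses from that channel and a neighbor at your assay volume, taking 1 mg as 1 µL. They should agree within about 2%. If they do, it was probably the tip. If F is still low, label the pipette for repair and warn the other users. Meanwhile, use a repeater or leave that row empty.

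Discard all of row F, and don't rescale it from its standard, because the shortfall changes reagent concentrations and path length and may vary between wells. Refit the curve without that standard, and check that the slope and blanks match your ten good runs. If you've lost the top or bottom standard, accept only samples within the remaining range.

The row E values are usable as single measurements, flagged as such. Rerun those extracts if your protocol requires duplicates or a result is borderline, along with any sample measured only in row F. Next time, glance across the eight liquid levels before each dispense, which catches this before it reaches the plate.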